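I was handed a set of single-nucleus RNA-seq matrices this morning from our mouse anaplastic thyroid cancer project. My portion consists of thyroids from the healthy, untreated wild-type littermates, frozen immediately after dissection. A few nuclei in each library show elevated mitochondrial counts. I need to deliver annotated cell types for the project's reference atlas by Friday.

Could those nuclei be worth keeping? In a necrotic tumor they might represent cells dying in place, including many malignant ones, and I would allow about 50% mitochondrial counts before consulting clusters and histology. But these glands came from healthy animals, so there is no dying tumor to preserve. Cytoplasmic carryover or handling damage is the sensible reading. I will use the standard cutoff of about 5%, along with our normal ambient correction, doublet removal and count floors, and get on with annotation.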